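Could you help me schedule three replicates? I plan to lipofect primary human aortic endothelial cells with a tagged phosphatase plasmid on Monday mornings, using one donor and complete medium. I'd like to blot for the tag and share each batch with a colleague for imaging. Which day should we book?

Your timetable assumes that cells accept foreign material passively. They often mount a defence, which then shapes the measurement. Cotton seedlings, for instance, turn on a wound gene when bacteria deliver reporter DNA.

Your cells probably sense the plasmid and suppress it through TBK1/IKKε, so you could spend three weeks replicating a barely visible band.

Book Wednesday, and make room for temporary kinase inhibition, which increases expression four- to fivefold even in complete medium. On Monday, add 5 µM MRT67307 just before complexes carrying 2.5 µg DNA per million cells. Rinse four hours later and replenish the inhibitor, since those first hours alone are ineffective. Wash it out on Tuesday morning, treating empty-vector controls identically, and harvest after a full day without it.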